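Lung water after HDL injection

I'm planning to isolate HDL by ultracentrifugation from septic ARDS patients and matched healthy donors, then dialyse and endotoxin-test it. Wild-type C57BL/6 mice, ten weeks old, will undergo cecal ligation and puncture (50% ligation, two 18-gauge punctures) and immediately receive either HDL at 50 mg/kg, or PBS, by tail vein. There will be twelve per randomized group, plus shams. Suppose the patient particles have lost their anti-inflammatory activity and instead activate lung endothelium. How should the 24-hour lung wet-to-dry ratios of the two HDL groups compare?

My first question is whether the mice's own HDL would swamp the injection. A 25 g mouse receives 1.25 mg into roughly 1 ml of plasma. If that dose is measured as protein, it is comparable to the native HDL pool, so it is far from a tracer. Mouse HDL could exchange components with it and soften the effect, but would have to neutralize it quickly and almost completely to erase the contrast. That seems unlikely, especially as sepsis lowers and impairs native HDL. Both groups also start with the same background, and the patient particles actively stimulate endothelium.

I also wonder whether this puncture model leaves room for further oedema. It is a substantial insult, but lung water usually rises only modestly by 24 hours, so a ceiling is unlikely. Early deaths could remove the wettest lungs and narrow the gap, although they would have to be numerous and uneven to reverse it.

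I therefore expect higher wet-to-dry ratios with patient HDL than with healthy HDL, because activated endothelium recruits neutrophils and leaks more fluid. Patient HDL should also exceed PBS, healthy HDL should be at or below PBS, and shams should be lowest. The comparison with PBS will distinguish added harm from simple loss of protection.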